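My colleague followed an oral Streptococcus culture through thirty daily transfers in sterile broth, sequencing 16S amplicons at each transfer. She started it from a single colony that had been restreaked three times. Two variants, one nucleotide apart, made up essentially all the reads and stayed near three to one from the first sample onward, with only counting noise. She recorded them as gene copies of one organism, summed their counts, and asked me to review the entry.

The entry is sound, and she can go on using the summed counts.

A constant ratio becomes misleading when a sample contains a mixed community. On a tongue, for example, different organisms can share a microhabitat or rely on each other so closely that their reads move together. Several resident strains can also carry the same gene copies in different proportions and make a true pair drift. With samples like those, I would want both sequences classified and searched against whole genomes before accepting a verdict.

Her culture, however, descends from one repeatedly purified colony. There was no community to supply a second organism tracking the first, and both variants were already present at their final proportions when the series began. Streptococci carry several ribosomal RNA operons, and a single base difference among them is ordinary. A ratio near three to one is what she would see if, for instance, one copy in four carried the difference.

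I approved the record as one organism with two 16S variants. It needs no further analysis.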